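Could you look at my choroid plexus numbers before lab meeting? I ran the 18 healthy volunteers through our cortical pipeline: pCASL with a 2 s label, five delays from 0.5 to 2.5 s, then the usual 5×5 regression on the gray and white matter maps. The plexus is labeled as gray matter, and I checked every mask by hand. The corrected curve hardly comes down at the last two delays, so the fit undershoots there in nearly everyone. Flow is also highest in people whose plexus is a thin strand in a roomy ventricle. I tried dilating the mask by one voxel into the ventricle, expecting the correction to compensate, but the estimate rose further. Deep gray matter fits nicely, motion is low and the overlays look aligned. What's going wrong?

Most likely, labeled water is crossing into ventricular CSF, which your regression assumes has no signal. It lingers there because CSF has a long T1, flattening the tail. The correction credits that signal to the plexus, inflating thin strands most, and dilation adds more.

Before lab meeting, plot uncorrected difference signal in CSF near the plexus and farther away. A late rise nearby supports this, whereas signal that follows the plexus curve suggests blurring, and an early peak suggests arteries.

Then fit and subtract the arterial component, and rerun the regression at each delay with CSF included and plexus separate from gray matter, using the undilated masks. Expect lower estimates, especially at late delays. The CSF coefficient still absorbs arterial signal, so don't report it as exchange. Refit with a plexus-appropriate T1, since a cortical value also decays too quickly. If that's unstable, report apparent flow from the earlier delays with plexus fraction as a covariate, and add longer delays next time.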